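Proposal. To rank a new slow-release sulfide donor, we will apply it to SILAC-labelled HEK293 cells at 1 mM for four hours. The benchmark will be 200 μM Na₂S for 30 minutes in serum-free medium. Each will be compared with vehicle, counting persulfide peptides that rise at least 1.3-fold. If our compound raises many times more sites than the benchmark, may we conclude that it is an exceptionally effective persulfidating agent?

Review. A ranking means little unless the reference performs, and this reference is a precursor given only a short while to work. Precursors can be plentiful and still yield little if their activation is slow. Sulfide does not react directly with reduced thiols, which probably limits what your benchmark can achieve. With its count near zero, any working donor would look outstanding.

In HEK293, such a pulse can indeed produce next to no measurable increases, whereas polysulfide, or hours of ordinary GYY4137, lifts most quantified sites. Experience varies between laboratories, however. Sulfide salts can increase total persulfidation in neuroblastoma, endothelial and tendon cells over 1 to 24 hours, and whether cells, timing or assay explain this is unknown.

The proposed outcome would show that your compound is active, but would not establish its superiority. First pilot the Na₂S benchmark against vehicle in your own assay, with 200 μM Na₂S₄ for 30 minutes as the positive control. Use the non-cysteine peptides of the unenriched input for normalization. If sulfide stays flat while polysulfide shifts, drop it as the benchmark. In either case, include GYY4137 at 1 mM for four hours, and base your ranking on that matched exposure.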